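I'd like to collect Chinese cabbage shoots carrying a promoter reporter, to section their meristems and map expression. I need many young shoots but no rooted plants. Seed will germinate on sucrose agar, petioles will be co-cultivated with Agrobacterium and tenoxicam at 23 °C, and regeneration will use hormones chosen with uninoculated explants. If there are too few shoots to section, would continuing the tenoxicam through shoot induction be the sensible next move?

That extends the treatment forwards in time, while the period before the stress stays uncovered. If what counts is the state that tissue is in when first challenged, longer treatment afterwards cannot make up for a late start.

This is probably how tenoxicam behaves, with immunity needing to be subdued before Agrobacterium arrives, though the explanation remains tentative. In Chinese cabbage it adds no shoots at either co-cultivation or shoot induction, so I would expect your extension to use up another month and leave you just as short of meristems.

Extend backwards instead. Put 50 µM tenoxicam in the germination agar, cut petioles from those seedlings, and use none from then on. A gain of roughly a third in total shoots is a reasonable hope, but the evidence is narrow, so keep a solvent control. Your hormones need revisiting too, because infection shifts the best NAA concentration upward. With cytokinin unchanged, try the present level and several above it on inoculated petioles. Count at 25–30 days, and use the best medium to raise your material for sectioning.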